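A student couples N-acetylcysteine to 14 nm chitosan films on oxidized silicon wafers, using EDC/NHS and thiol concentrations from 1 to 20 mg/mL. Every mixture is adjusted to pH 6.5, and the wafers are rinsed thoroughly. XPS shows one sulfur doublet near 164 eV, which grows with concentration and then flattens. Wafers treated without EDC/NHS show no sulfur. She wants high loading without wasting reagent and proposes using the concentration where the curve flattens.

**1. When can more sulfur signal a worse coating?**

This can happen when a very thin chitosan layer is merely adsorbed on gold. Surplus thiol can apparently take the polymer's place on the metal, so sulfur climbs as the coating leaves. Such samples must first be screened for thinning and a growing gold signal, both of which show up before gold-bound sulfur does.

**2. Could that process explain her curve?**

No, because her films sit on silicon oxide. Thiols do not bind that surface as they bind gold, so they have no comparable way to push the chitosan off. She has no gold signal to track or gold thiolate to fit. Her pH adjustment also guards against the separate risk of dissolving the film in acid.

**3. Which concentration should she use?**

She should take the lowest one on the plateau, as she proposed. The 164 eV doublet fits thiol or disulfide, and its absence without EDC/NHS supports grafting over simple adsorption. Sulfur content is a reasonable measure of loading here.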